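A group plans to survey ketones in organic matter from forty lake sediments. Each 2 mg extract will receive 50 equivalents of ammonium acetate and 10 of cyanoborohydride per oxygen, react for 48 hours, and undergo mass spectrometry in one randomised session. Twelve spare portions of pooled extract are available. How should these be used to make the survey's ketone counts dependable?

Model answer: Instrument drift is unlikely to bias the survey, because all samples share one randomised session.

More troubling is that every vial gets the same large excess. Where output rises and then falls with input, replicates on the falling side can agree closely and all be low. Porous polymer beads show such a curve: too much oil in the emulsion gives fine pores, just as too little does.

Here reagent is the input and labeling the output. Twelve identical replicates could lend false confidence to an undercount. In river organic matter, 50/10 yields roughly half the nitrogen-containing signal of 10/2, for no known reason. Sediment extracts may behave alike, which needs testing.

Spend the spares before starting the survey, with three each at 0/0, 2/0.4, 10/2 and 50/10. Acidify in a fume hood because of hydrogen cyanide. If the river pattern holds, nitrogen-containing signal and extracted nitrogen should both peak at 10/2. Run the forty at whichever dose wins, and report counts as lower bounds. Seek any further conversion through longer stirring, allowing for poorer carbon recovery.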